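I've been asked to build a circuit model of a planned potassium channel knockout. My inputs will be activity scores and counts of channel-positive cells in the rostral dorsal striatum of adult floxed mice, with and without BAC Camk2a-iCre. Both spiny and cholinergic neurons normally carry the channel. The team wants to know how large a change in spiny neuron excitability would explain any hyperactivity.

If I alter only spiny neurons, the fit will charge them with any effect arising elsewhere. This Cre line also recombines in close to 80% of striatal cholinergic interneurons, so I expect most of those to lose the channel.

I'll request sections from both genotypes stained jointly for the channel and choline acetyltransferase. Those will give me interneuron density and the fraction still carrying the channel. Until they arrive, I'll remove the conductance from four-fifths of my model's cholinergic cells as well as from its spiny neurons.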